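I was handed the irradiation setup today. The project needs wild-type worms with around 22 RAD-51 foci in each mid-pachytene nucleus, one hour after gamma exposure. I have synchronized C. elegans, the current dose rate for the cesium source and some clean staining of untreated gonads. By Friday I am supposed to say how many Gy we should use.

The usual move would be to divide 22 by roughly two breaks per Gy and ask for 11 Gy. That treats every predicted break as a visible focus, and overstates the gain about threefold. I should expect just 0.7 extra foci per Gy, with totals of about 12 after 10 Gy and 25 after 30 Gy. Perhaps fewer breaks form, or some are repaired quickly or without RAD-51. Either way, a shortfall alone won't mean my staining failed.

My target falls inside that span, so I can use (22 − 5) / 0.7, or about 24 Gy. Not every lab gets the same response, which means I need my own curve. I'll give 0, 10, 20, 30 and 45 Gy at 22 to 24 hours past L4, then count at least six gonads per dose across two biological replicates, leaving out apoptotic nuclei. I'll interpolate to 22 and try that dose on a new batch.

If counts come out low, I can't simply keep increasing the exposure. At 60 Gy, foci no longer favor the chromosome arms, so I'd be changing their location too.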